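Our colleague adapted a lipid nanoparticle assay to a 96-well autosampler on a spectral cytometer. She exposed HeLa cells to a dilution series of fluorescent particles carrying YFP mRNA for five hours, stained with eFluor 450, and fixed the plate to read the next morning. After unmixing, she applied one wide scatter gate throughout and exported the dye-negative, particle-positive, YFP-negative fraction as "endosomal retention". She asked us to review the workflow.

That column may partly measure cell damage, which unmixing cannot remove. Nanoparticle treatment can generate cells with reduced forward scatter that hold nearly the usual particle load yet scarcely express. A wide gate admits them, and eFluor 450 can leave around half unflagged.

She should first display the exported events on forward and side scatter at every dose, using untreated wells to locate the main population. Next she needs a fresh plate, since the confirming stains require unfixed cells. She should incubate cells with propidium iodide (5 µg/mL) and titrated Annexin V in binding buffer with calcium for 15–30 minutes, protected from light at room temperature, then add buffer and acquire without a wash. Together these mark nearly every cell in the damaged group.

Shifted, stain-positive cells belong in their own column, with their uptake and expression. Retention remains a possible explanation for non-expressers with normal scatter and neither stain.

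Evidence for the dye's shortfall is limited to HeLa at a 1:2,500 dilution, so her conditions may do better. If treatment leaves scatter unchanged and the stains agree on treated cells, she can keep her fixed-plate workflow.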